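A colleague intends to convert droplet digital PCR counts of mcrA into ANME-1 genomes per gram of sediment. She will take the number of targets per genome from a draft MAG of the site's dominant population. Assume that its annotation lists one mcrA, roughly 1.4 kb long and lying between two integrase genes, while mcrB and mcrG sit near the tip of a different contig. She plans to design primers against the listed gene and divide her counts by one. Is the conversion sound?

The divisor needs checking, since a second target would make her genome estimate twice the true value. Several ANME-1 MAGs with this layout carry another piece of mcrA next to mcrBG that is missing from the annotation. If the gene caller overlooks it because the contig stops partway through the gene, reannotation may miss it again, so she should examine the DNA itself.

She should extract everything from mcrG to the contig tip and search it in all six frames against a full-length McrA. Next she should align any hit, together with the listed gene, to that reference. Two halves of a broken gene would cover different positions. Shared positions, with mcrG beside one piece and integrases beside the other, favor two loci, although related strains in one bin can look the same.

If the pieces overlap, she has a putative full-length operon copy as well as the short one. She should then recover the rest by PCR across the gap, check her primer sites in both sequences, and base the conversion on an amplicon unique to the operon copy.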